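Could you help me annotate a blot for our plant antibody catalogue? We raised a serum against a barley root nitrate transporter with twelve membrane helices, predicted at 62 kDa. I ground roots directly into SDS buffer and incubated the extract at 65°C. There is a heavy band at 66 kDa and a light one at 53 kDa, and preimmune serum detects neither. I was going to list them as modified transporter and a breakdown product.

Such pairs can arise during preparation. Heating in SDS, even at 65°C, can gather most of a multipass protein into a tidy aggregate band about a quarter above its monomer. That mimics a glycoform, while intact monomer, even glycosylated, can run below prediction.

Split one root harvest and process half as before. From the remainder, extract membranes in 1% dodecyl maltoside overnight at 4°C, spin, and leave the supernatant in reducing SDS buffer overnight, unheated. Blot them together. If gentle handling moves signal from 66 to 53 kDa, list 53 as the probable monomer.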